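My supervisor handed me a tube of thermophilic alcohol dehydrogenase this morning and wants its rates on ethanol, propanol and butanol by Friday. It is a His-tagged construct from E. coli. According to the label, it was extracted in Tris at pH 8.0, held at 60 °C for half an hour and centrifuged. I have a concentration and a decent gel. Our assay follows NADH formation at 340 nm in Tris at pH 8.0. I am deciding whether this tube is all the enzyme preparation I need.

Protein measurements made before a pH change cannot tell me what remains dissolved afterwards. On thin evidence from one enzyme, material that survives neutral heating can mostly drop out in acid. That would be my reason to purify unheated lysate on cobalt resin, elute at pH 7.4 and acidify only in the reaction. But both the label and the assay say pH 8.0, so there is no such change. This tube will do. After the usual quick check of solubility and ethanol turnover under reaction conditions, I will measure the three rates.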